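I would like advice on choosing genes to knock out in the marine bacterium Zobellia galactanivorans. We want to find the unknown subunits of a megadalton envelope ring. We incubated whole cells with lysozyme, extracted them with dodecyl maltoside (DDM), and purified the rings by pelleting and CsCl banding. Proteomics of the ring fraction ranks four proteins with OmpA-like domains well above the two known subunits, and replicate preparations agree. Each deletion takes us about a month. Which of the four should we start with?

Hold off on the deletions, and rebuild your candidate list from a preparation digested with lysozyme after detergent extraction. Your four hits share a peptidoglycan-binding domain. Treating whole cells may leave wall fragments that carry such proteins into the ring fraction in every replicate, whether or not they touch the ring.

Lyse in 1% DDM, clarify, and pellet at about 140,000 × g for 40 minutes. Resuspend in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. Incubate for 15 minutes at 37 °C, or longer and cooler if the rings are heat-sensitive. Pellet again, save the supernatant, and take the pellet through CsCl and proteomics.

Process half the harvest your old way, since support for this change is still thin. Proteins that move into the supernatant while the rings stay intact were probably passengers. Choose knockouts from those that still peak with the known subunits, bearing in mind that loosely bound partners can be lost during purification.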